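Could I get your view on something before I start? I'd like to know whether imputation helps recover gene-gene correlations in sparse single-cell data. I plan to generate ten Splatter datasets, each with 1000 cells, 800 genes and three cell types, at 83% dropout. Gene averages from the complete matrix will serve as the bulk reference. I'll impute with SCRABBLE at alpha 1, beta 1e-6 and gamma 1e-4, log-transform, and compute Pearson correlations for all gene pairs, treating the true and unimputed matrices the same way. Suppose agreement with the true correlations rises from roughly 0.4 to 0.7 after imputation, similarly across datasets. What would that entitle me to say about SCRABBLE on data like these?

Let's imagine that all ten datasets agree, yet our conclusion proves wrong. The cause would have to be something they share, so we should look at the bulk reference and the simulator.

We take the reference from the complete matrix, so could we be handing SCRABBLE the answer? It receives 800 gene means, while we score about 320,000 correlations. Shuffling each gene independently across cells would destroy those correlations and leave every mean intact. Perfect means can help set the scale of the imputed values, but the covariation must come from the sparse matrix. SCRABBLE also constrains only the average across cells, so it doesn't force each cell towards the bulk profile. The reference is kinder than real bulk data would be, but it doesn't make the test circular.

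Next, we ask where the true correlations come from. In Splatter, they arise mainly from cell type differences and shared library size, which produce the low-rank structure that SCRABBLE assumes. That could matter greatly if we claimed recovery of subtle regulatory relationships within a cell type, because we haven't simulated any. For data like these, however, that structure is what we set out to recover.

Finally, could smoothing simply inflate the correlations? It may exaggerate them, and a correlation-based agreement score would miss uniform inflation. However, uniform inflation wouldn't raise that score either. To move from 0.4 to 0.7, we need a better match to which pairs are more or less correlated.

So we could say that SCRABBLE, at these settings and with an accurate bulk reference, substantially and consistently improves recovery of the gene-gene correlation pattern in three-type Splatter data at 83% dropout, from about 0.4 to 0.7. The design supports that claim, while performance on real tissue remains a separate question.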